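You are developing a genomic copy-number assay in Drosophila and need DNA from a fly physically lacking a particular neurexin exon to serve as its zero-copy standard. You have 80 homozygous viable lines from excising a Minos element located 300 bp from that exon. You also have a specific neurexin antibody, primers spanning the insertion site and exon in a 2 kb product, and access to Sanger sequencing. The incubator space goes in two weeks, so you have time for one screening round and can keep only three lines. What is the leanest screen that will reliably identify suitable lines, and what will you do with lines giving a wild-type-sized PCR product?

A zero-copy standard must lack the DNA itself, which makes the antibody a poor screen. A splicing or promoter lesion could abolish protein while leaving the exon present, and an in-frame exon deletion could preserve staining. PCR addresses the right property, and homozygous lines have no intact homologue to mask a deletion.

The tempting assumption is that a wild-type-sized band means an intact exon. For that to be false, a deletion would have to cross 300 bp, remove the exon and be replaced by almost the same length of filler or transposon sequence. This is possible, but it requires a rare coincidence. Minos usually leaves a restored site or a footprint of a few bases, and lesions too small to see on a gel cannot reach the exon. Sequencing these lines would spend effort on the least promising class.

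Shorter bands need more scrutiny, because a deletion may run away from the exon or stop within it. A useful allele should lose at least the intervening 300 bp plus the exon, an obvious shift in a 2 kb product, and Sanger sequencing will establish both breakpoints. A missing band could mean a larger deletion, but equally a retained element or poor DNA, so it cannot qualify a standard.

The real limitation is yield. Flanking deletions are uncommon after Minos excision in a repair-proficient background, and viability would have selected against them if the exon is essential. Eighty lines may contain none, though antibody staining would not improve those odds.

Run the spanning PCR once on all 80 lines alongside wild-type DNA, sequence the clearly shorter products, and keep up to three whose breakpoints remove the entire exon. Discard lines with wild-type-sized products without sequencing or staining them. I am confident that a sequence-confirmed deletion will serve, but there is a substantial risk that no line qualifies.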